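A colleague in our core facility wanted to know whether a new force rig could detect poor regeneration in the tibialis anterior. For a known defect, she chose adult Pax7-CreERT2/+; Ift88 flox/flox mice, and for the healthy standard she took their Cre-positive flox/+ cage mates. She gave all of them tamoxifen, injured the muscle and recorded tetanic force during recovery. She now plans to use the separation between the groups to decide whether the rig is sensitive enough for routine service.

The healthy standard needs replacing before the rig can be judged. Removing one Ift88 allele from adult muscle stem cells can reduce their ciliation and the muscle's regeneration, so she may be comparing partial loss with full loss.

The measured gap is the true gap times (1 − ph), where p is the heterozygous fraction of the reference group and h is their deficit relative to knockouts. Here p is 1. If h were 0.5, half the signal would vanish, she would need four times as many mice, and a good rig might be rejected.

She should first obtain Cre-positive +/+ and flox/flox littermates and treat both with tamoxifen. Any Cre-positive heterozygotes belong in a third group. Cre-negative mice are no substitute, because they leave Cre effects uncontrolled.

Next, she should estimate the difference and SD in a pilot, since even normal muscle may not regain baseline in two weeks. About 16(SD/difference)² mice per group gives 80% power at 5% significance. Crossing two flox/+ parents, one with a single Cre allele, requires about eight times that number of pups.

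She should then measure force before injury and at days 7 and 14, expressing each reading against that animal's starting value.

To confirm the biology independently of the rig, she should stain isolated, uninjured fibers for PAX7, detyrosinated tubulin and FOP. A cilium counts only if its tubulin shaft is visible, as the FOP-positive base persists without it. She should classify cilia as absent, below 1 µm or longer on about 20 fibers from each of four or more mice per genotype, then compare percentages by mouse.

Finally, she can estimate h as (control − heterozygote)/(control − knockout). Evidence for the heterozygote deficit is limited, and its extension across limb muscles is plausible but unproven. A nonsignificant result from a few mice would still not qualify them as healthy standards.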